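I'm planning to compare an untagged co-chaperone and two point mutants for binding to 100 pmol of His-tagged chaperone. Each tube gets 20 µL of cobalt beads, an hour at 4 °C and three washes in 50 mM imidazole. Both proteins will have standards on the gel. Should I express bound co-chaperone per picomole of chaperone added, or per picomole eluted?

The second option assumes that the divisor tracks only technical losses, which affect the signal in proportion. Where that assumption fails, a correction writes its own pattern into the data. RNA sequencing has this trouble: counts are scaled by total reads, but many genes don't grow in proportion, and the leftover trends create or conceal correlations.

Eluted chaperone is your scaling factor, and it may carry information about binding. Imagine that a mutant brings down a fifth as much co-chaperone as wild type, with half as much chaperone. Division would score it at 40% instead of 20%.

Use the amount added, because in washes this stringent, bait recovery can increase with a prey that binds while staying flat with one that doesn't. Subtract each variant's recovery on bait-free beads, then divide mutant by wild type at the same dose. Graph eluted chaperone beside those results, with a chaperone-only control. Your second option becomes reasonable only if independent repeats show that co-chaperone leaves that recovery unchanged.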